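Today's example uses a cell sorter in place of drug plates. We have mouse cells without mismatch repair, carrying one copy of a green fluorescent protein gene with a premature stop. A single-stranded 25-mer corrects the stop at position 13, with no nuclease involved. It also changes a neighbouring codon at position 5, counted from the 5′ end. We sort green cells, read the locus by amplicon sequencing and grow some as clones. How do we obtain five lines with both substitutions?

You might assume that two changes on one molecule arrive together. But green fluorescence reports only the centre of the oligo, just as drug resistance would. As few as eight nucleotides may reach the genome. After annealing, the first six to eight seem to be removed by an endonuclease that nobody has yet identified. Most of your green cells will therefore lack the second substitution.

So where would you put protection? People usually say the 5′ end, but an enzyme that cuts internally bypasses it. Further in, near the centre? That helps partly, yet you should still expect to lose about half, probably because bonds remain exposed between the mutation and the block. The protection has to start at the mutation itself.

Step one is therefore to take the outer position, k, and make the three linkages from k to k+3 phosphorothioate. Here that means 5–6, 6–7 and 7–8. Use ordinary DNA at position 5, a locked nucleic acid at 13 and phosphodiesters elsewhere. Now the large majority of corrected cells should keep both changes.

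Step two is to run this oligo beside an unprotected one. The evidence is limited to one position in one drug-selected reporter, so check your own locus. Start with plenty of cells, because the extra 5′ mismatch costs yield.

Step three is to measure green cells per cell treated, and the fraction p of corrected reads that also carry the outer change. Multiply them to compare the designs.

Step four is to choose n clones so that Binomial(n, p) reaches five with 95% probability. Ten suffice if p is at least 0.7. Sequence each one and keep reserves.

Finally, do not assume this carries over to repair-proficient cells, where the extra mismatch usually gets both changes removed, or to donors used at nuclease-induced breaks.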